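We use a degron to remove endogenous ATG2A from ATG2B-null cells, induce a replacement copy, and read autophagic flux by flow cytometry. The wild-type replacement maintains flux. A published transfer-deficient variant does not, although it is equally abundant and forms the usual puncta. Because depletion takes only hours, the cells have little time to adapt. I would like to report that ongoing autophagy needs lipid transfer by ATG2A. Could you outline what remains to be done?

A flux readout reflects two activities of ATG2A, holding membranes together and moving lipid between them, and one mutation can damage both. Rapid depletion does not separate them. Nor do normal abundance and puncta, because a protein can reach one membrane without catching the second. Some transfer-deficient variants reportedly tether poorly. That evidence is thin, unquantified and purely in vitro, so check your own variant.

1. Look for tethering measurements on your exact substitutions under relevant conditions.

2. If there are none, purify the variant and wild type and compare capture of fluorescent liposomes by bead-bound membranes. This is the deciding experiment. Use a concentration series, since saturating protein can conceal a defect. Include beads without protein, since native vesicles can bind liposomes unaided.

3. Compare transfer using the same lipids, vesicle sizes and partners. WIPI4 and membrane-anchored LC3B enhance both activities. Make donors with 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent solubilisation. A low value alone is ambiguous, because weak tethering also reduces transfer.

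4. If you read transfer on beads, correct for bound donor. Calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, then divide by R without protein. Values above one indicate dequenching beyond simple binding. If you measure lipid left after washing instead, verify that the tether washes off and confirm transfer by dequenching.

5. If the variant tethers normally but loses transfer and rescue, your data support a requirement for transfer. If tethering is weak or untested, report that the mutated residues serve a function beyond targeting, consistent with a need for transfer, although defective tethering cannot be excluded. That outcome would not show that transfer is dispensable, and collecting more cells would not resolve it.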